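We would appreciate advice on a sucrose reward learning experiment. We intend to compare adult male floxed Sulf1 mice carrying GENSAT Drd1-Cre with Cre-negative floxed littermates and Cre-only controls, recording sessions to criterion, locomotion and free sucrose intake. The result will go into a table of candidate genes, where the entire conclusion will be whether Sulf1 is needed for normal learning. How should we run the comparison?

Use an ordinary controlled knockout comparison. This cross causes trouble when a phenotype is assigned to D1 neurons alone, since Sulf1 signal also falls below threshold in most D2 neurons of the adult male accumbens shell. Your table names a gene and a behavior without naming a cell type, so you need no evidence that D2 cells are spared.

Confirm the genotypes and Sulf1 loss in your usual way. Choose the sample size and learning criterion beforehand, match ages and housing, and test the groups in mixed order with the experimenter blind. Compare sessions to criterion using each mouse as one observation, and account for animals that never reach it.

The Cre-only group will help exclude an effect of the transgene itself. Locomotion and free intake will help you distinguish poor learning from reduced movement or appetite.

If the conditional mice learn more slowly than both control groups and those measures do not explain the difference, enter Sulf1 as needed for normal learning in this task.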